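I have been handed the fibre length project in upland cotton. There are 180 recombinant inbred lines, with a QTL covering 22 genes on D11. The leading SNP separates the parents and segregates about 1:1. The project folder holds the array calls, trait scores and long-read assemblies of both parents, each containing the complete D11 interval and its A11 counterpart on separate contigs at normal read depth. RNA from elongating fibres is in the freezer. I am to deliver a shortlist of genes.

The usual route is to compare the two parental versions of each gene with subgenome-specific primers. Its weakness is that it assumes each parent has a version to compare. Cotton is an allotetraploid, and if a D segment had been replaced by its A homoeologue, a probe reading A might still give me contrasting calls and an even split. The SNP alone would not reassure me.

Here, though, I have both intervals assembled from both parents, with normal depth. A replacement would have removed one and roughly doubled the reads over the other. That has not happened, so I have no reason to trawl through rejected markers or sequence a shared amplicon. The usual route stands.

First, I will check the crossovers in the lines nearest the peak and place the flanking markers on both assemblies, so that I compare equivalent stretches.

Second, I will align the parental D11 sequences and list the substitutions and indels in all 22 genes and their upstream regions. Frameshifts, early stops and splice changes go at the top, followed by changes to conserved amino acids and possible regulatory variants.

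Third, I will confirm the strongest variants by PCR and Sanger sequencing. Having A11 to hand lets me put the primers' 3′ ends on bases unique to D.

Fourth, I will genotype the informative recombinants at those variants and compare their fibre lengths. This should do the most to shorten the list, provided the crossovers fall in useful places.

Fifth, I will measure the surviving genes in the fibre RNA, using D-specific assays, matched stages and biological replicates. An unchanged protein could still be made in different amounts.

Finally, I will rank the genes by position, predicted effect and expression. I will label them as candidates and propose a functional test for each of the leaders.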